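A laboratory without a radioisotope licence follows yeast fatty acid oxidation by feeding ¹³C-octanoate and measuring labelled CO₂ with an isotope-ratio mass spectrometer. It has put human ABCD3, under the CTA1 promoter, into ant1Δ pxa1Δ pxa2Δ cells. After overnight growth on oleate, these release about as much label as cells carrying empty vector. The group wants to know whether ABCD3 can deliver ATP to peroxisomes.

**1. Does this result exclude ATP delivery?**

No. Cells turn oleate into oleoyl-CoA, an ABCD3 substrate that apparently competes with ATP, whichever instrument detects the label.

**2. What should the group change?**

It should grow both strains overnight on 2% ethanol, without fatty acids or Tween 80, and compare them again. Enough β-oxidation capacity remains for octanoate measurements.

**3. How can it check the explanation?**

Competition is only inferred from intact cells, so it should add oleate to parallel ethanol cultures. Any advantage of ABCD3 over vector should shrink.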